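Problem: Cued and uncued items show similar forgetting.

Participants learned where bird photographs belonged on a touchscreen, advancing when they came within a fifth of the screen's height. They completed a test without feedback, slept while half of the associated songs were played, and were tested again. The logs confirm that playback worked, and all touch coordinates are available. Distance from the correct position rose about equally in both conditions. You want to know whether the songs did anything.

Each response combines the taught position, a personal offset that easy training never corrected, and some noise. The offset tends to last, and a song presumably reinforces it along with the rest of the memory. Later movement can then run toward the target, away from it or around it, so forgetting may look like improvement or no change. Adding initial error as a covariate cannot separate these cases.

To fix this, rescore each photograph by its drift, the distance between its pre-sleep and post-sleep touches. Discard probable pre-sleep guesses and match the conditions on initial error. Across both conditions together, most participants should show less mean drift than mean final error. If they do not, or if they saw the answers again between tests, keep the original score.

Otherwise, subtract cued from uncued mean drift for each person and test against zero. A positive result suggests stabilization. Present accuracy beside it, label the reanalysis exploratory, and prespecify it next time. Support for improved sensitivity is limited, and the songs may simply have had no effect.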